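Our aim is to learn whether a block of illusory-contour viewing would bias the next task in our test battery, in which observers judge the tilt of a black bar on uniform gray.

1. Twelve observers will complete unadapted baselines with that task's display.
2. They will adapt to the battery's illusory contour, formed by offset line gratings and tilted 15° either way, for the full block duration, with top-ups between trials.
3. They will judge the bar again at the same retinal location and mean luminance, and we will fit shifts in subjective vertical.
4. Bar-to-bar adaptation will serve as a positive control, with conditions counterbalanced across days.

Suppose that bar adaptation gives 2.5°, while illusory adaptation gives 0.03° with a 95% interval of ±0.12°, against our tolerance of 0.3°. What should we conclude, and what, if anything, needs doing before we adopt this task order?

The interval runs from about −0.09° to 0.15°, so even its far end is only half the 0.3° tolerance. That is positive evidence that any average bias is too small to matter, provided the test represents what observers will meet in the battery.

My first thought is that an illusory contour and a black bar are quite different stimuli, and adaptation might transfer poorly between them. That would be a problem if the aim were to show that illusory contours cause no adaptation. Here, transfer to the bar is exactly the quantity of interest, and the outline measures it with the next task's own display. Similarly, the grating lines might produce an aftereffect that opposes the contour's. But those same lines will be present in the battery, so their net effect is the one that counts.

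I also ask whether the procedure could have missed a real shift. The 2.5° bar aftereffect shows that these observers and this fitting method can register one. It also makes accidental cancellation between the two tilt directions an unlikely explanation, since the same analysis would have erased the positive control. Retinal location and mean luminance match, so the test falls on the adapted region without a change in light level. Counterbalancing across days makes practice or lingering bar adaptation an unconvincing source of such a tight result near zero.

The remaining question is whether the exposure was strong enough. Observers adapt for the full block duration, and 15° is around where tilt aftereffects are usually largest. The top-ups do depart from the real sequence, but they maintain adaptation that would otherwise fade during the bar task. I would therefore expect carryover in the battery to be no larger than that measured here, and probably smaller.

I would conclude, with good confidence, that this illusory-contour block does not bias average bar-tilt judgments by an amount that matters at your tolerance. Nothing further needs doing, so go ahead and adopt the task order.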